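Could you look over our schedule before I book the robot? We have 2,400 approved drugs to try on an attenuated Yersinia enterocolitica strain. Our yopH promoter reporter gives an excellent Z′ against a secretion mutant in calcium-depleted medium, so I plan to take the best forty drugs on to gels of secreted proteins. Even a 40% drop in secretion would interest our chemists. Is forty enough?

Your reporter drops when blocked export feeds back on transcription, which apparently takes around 70% inhibition. A drug giving 40% may leave it untouched, so taking more than forty is unlikely to help.

Book the robot to measure secretion for all 2,400. Use a YopM–β-lactamase fusion, spin down the treated cultures, and read supernatants with nitrocefin at 490 nm. Scale density-corrected readings between vehicle (0% inhibition) and your mutant (100%). Run gels on repeatable hits after excluding toxicity and β-lactamase inhibition. That threshold is tentative, so first titrate a known partial inhibitor, comparing both assays with gels.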